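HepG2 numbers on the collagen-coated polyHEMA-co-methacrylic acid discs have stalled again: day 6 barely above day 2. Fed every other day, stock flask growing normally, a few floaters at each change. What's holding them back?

My best bet is weak attachment because the collagen isn't staying on the discs. PolyHEMA holds protein poorly, and although methacrylic acid helps bind collagen, it also makes the gel swell at neutral pH. Poorly anchored HepG2 cells divide slowly and come off at feeds, so a few floaters each time may be cancelling modest growth. If the collagen is only adsorbed, couple it to the acid groups. A reasonable start is 50 mM EDC and 25 mM NHS in MES at pH 5.5 for 30 minutes, a quick rinse, then 50 to 100 µg/mL collagen I overnight in the cold. Wash well before seeding.

Next, the discs may be affecting the medium. Residual monomer can stall growth, and incompletely neutralised acid groups lower the pH and bind calcium. Before coating, wash for five to seven days with daily PBS changes. Before seeding, equilibrate in medium until its colour stops shifting.

The third possibility is that the cells are growing and you are undercounting them. HepG2 cells form tight mounds on poorly adhesive surfaces, which resist trypsin and read low by imaging or metabolic assay. Total DNA after thorough lysis would settle that. Move the discs to fresh wells first so that cells on the plastic don't contribute.

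Look at the current discs today. Round cells and loose clumps favour an attachment problem, large mounds suggest undercounting, and flat islands that never expand suggest the medium. Then run your usual discs beside covalently coated ones, with collagen-coated plastic fed either fresh or disc-conditioned medium. If conditioned medium slows growth on plastic, washing is the priority. Count the floaters and check them with trypan blue, as mostly live ones point to detachment.

Seed at around 30,000 to 50,000 cells/cm², since sparse HepG2 cultures lag, and feed with gentle half changes. If well-washed, covalently coated discs still stall, try a lower methacrylic acid content.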